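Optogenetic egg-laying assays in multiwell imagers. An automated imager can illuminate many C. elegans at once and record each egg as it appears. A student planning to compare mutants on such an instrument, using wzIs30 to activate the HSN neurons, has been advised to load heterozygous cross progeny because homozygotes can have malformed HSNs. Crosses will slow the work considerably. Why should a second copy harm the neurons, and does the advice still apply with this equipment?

The cause is unknown. Two copies might produce more transgene product than a developing HSN tolerates, or the integrant might carry a recessive mutation at or near its insertion site. Heterozygosity addresses either, since it lowers the dose and supplies a normal chromosome.

The effect itself is known from bench experience, without formal scoring. Some wzIs30 homozygotes have abnormal HSNs and a small percentage visibly retain eggs, whereas heterozygotes have HSNs of normal appearance. Because the defect arises in development, it enters the imager with the animal. Larger samples do not remove it, and a shared transgene cancels it only when all backgrounds are equally affected. In a more susceptible mutant, should one exist, the instrument would record a developmental defect as weak signaling.

For each genotype, maintain one strain homozygous for wzIs30 and one without it, both homozygous for lite-1 and any mutation under study. Mate transgenic males to nontransgenic hermaphrodites afresh for each run, since selfing restores homozygotes. Move fluorescent late L4 daughters to retinal food and load them 24 hours later.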